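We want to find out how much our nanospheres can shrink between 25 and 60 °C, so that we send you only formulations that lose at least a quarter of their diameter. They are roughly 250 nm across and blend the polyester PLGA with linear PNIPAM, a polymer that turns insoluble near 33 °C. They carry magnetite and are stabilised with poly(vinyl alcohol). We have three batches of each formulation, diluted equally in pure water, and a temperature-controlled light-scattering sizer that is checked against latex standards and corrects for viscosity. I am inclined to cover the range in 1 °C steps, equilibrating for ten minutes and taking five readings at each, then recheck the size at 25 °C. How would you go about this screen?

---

Light scattering records intensity fluctuations, from which we get a diffusion rate and then a diameter. Water's viscosity nearly halves between 25 and 60 °C, but the instrument corrects for that. Magnetite absorbs some light, though appreciable heating is unlikely in a dilute suspension. Clumping could mask shrinkage once PNIPAM turns insoluble, but poly(vinyl alcohol) and salt-free water work against it, and a broadening distribution would usually give it away.

So we can probably believe the diameters. The harder question is whether the diameter after a slow climb tells us how much a sphere can shrink. That requires size to depend on temperature regardless of the route taken, which is reasonable for a crosslinked gel. Our spheres, however, are blends, with nothing permanently tying the PNIPAM chains in place, and wet PLGA softens at roughly 30 to 45 °C.

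Thirty-six steps of ten minutes take six hours before we count the readings, and most of that time is spent with PNIPAM collapsed and PLGA becoming mobile. The polymers could gradually separate or rearrange, relaxing the stress that would otherwise pull the sphere inward. Sudden heating instead makes the chains collapse just as the matrix softens, and could produce a considerably larger contraction. We need a fall from 250 to about 188 nm, or nearly 58 per cent of the volume, so even partial relaxation could fail a good formulation. Rechecking at 25 °C would reveal permanent change, but could not tell us what faster heating would have achieved.

Dependence on heating history is a credible risk, although its size and direction are uncertain. We should therefore screen by temperature jump, measuring a fresh aliquot of each batch at 25 °C, bringing it rapidly to 60 °C, following its size until steady, and cooling it for the recheck. Before discarding a formulation, we should run one fresh aliquot through the slow ramp, in case it shrinks more that way.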